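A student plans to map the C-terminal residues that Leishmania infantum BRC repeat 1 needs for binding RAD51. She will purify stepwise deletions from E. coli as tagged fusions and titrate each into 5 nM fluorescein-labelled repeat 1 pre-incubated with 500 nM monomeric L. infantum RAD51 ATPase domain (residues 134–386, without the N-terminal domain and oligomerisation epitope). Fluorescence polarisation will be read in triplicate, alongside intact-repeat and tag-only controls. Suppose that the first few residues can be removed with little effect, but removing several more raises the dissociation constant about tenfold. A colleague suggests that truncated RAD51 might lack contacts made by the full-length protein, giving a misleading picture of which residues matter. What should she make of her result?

The colleague's concern depends on where a BRC repeat binds. Its FxxA motif occupies the pocket on the ATPase domain that normally receives a neighbouring RAD51's oligomerisation epitope, and its C-terminal portion runs across another surface of the same domain. The construct retains both surfaces. Removing the epitope prevents self-association from competing with the peptide, which simplifies the measurement. To overturn the result, the missing N-terminal domain would have to supply substantial contacts to the apparently dispensable residues or displace those that matter. Neither is likely for this binding mode, and an absent domain does not explain away a loss of affinity for the domain that is present.

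The tag could also contribute, since deletions can bring a C-terminal tag closer to the interface, and a tag-only control does not test that positional effect. However, a tenfold change represents about 1.4 kcal/mol, much more than a flexible, solvent-exposed tag usually contributes. The same tag is present throughout, and the first deletions are tolerated. Fluorescein may add a little to the probe's affinity, but every unlabelled competitor faces the same probe, so the ranking is preserved.

Finally, 500 nM RAD51 sets a floor on competition midpoints and could mask small differences among very tight binders. A fit that accounts for protein depletion handles this unless the constants are far below that concentration. In any case, depletion would shrink a tenfold difference and could not create one.

She should take the result as locating the functional C-terminal boundary of the repeat. The last few residues contribute little to binding the ATPase domain, while the next stretch contributes about 1.4 kcal/mol, through direct contacts or by stabilising the bound conformation. That assignment is likely to hold for full-length RAD51, even if oligomerisation changes the apparent affinities. Point substitutions within the stretch would identify the individual side chains responsible.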